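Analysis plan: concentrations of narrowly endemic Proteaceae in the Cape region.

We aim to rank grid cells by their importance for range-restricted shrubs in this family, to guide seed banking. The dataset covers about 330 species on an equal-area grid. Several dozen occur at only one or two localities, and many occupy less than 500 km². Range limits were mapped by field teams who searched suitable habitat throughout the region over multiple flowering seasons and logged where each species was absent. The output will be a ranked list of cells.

Each species will be weighted by plain 1/A, where A is its surveyed range area. We will sum these weights within each cell, rank the cells, and report the top 10% of land area together with the species contributing most to each score.

This weighting becomes misleading when many ranges are merely buffers around one or two chance records. Such areas are usually underestimates, and their inflated weights make collecting sites look like centers of endemism. Broad-scale maps built from those data call for 1/(A + c), with c starting around 60,000 km².

Our species with one or two localities were sought in suitable habitat across the region, and their limits are backed by recorded absences. Their ranges are therefore known to be small, and an isolated high-scoring cell is a valid target for seed collection. A large constant would assign nearly identical weights to shrubs occupying 50 km² and 5,000 km², discarding a difference that the fieldwork established. No constant will be added.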